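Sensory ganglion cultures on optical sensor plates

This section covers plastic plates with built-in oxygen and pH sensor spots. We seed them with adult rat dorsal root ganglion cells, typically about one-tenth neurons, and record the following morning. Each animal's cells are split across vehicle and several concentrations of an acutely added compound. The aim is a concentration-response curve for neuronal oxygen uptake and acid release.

1. Begin without purification. Cell numbers suggest a large glial signal, especially for acid release, but the much bigger neurons can dominate both measurements and may be lost during enrichment.

2. Leave the plastic uncoated, and rinse spare wells several times soon after seeding. Neurons adhere weakly, so mainly non-neuronal cells stay. Pilot the timing on these plates.

3. Record rinsed and unrinsed wells together the next day with the same additions, because a compound could stimulate glia that were quiet at baseline.

4. Count cells after NeuN and DAPI staining. This distinguishes low metabolic activity from accidental removal of everything.

5. Subtract blanks and divide the rinsed rate by the unrinsed rate. Divide again by the fraction of non-neuronal cells retained, to correct for losses. This estimates their share, which must be calculated separately for oxygen and acid.

6. Use mixed cultures when that share is too small to explain the response. Otherwise, enrich or label the curves as mixed-culture data.

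7. Repeat the check whenever age, species or culture duration changes, because supporting evidence is sparse and covers only overnight cultures.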